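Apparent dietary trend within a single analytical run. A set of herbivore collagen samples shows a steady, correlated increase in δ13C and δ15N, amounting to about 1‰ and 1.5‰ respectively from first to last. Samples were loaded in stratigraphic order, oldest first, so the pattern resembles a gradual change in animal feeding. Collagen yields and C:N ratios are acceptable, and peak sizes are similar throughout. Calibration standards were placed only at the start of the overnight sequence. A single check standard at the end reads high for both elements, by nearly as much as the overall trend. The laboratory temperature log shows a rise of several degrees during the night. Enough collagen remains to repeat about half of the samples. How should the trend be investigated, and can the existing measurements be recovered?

Treat the trend as instrument drift until a rerun shows otherwise. The check standard moved almost as much as the samples, and the warming room is the likeliest cause. The measurements are probably recoverable, but one end standard cannot show whether drift was linear, and run order is completely confounded with age.

First, plot reference gas ratios, backgrounds and retention times against time and the temperature log. Changes that track temperature support a thermal cause, which calls for steadier room control. Rising nitrogen background with argon suggests an air leak, while tailing peaks or high mass 30 suggest failing reactors. Fix any fault, and confirm that the check standard reads correctly again.

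Then repeat half of the samples, spread evenly across the original sequence and including both ends, in random order at a stable temperature. Run two calibration standards spanning the sample range at the start, middle and end, with a collagen drift standard every six to eight samples and an independent check standard. Duplicate a few samples if material allows.

Plot original minus repeat values against original run position, separately for each element. A smooth relationship gives you the drift correction for the unrepeated samples. Use a straight line unless the data clearly support a curve or a temperature term, and test it by leaving out each repeat in turn and predicting its value. It should also account for the high end standard. Prediction errors around 0.1 to 0.2‰ for carbon and 0.2 to 0.3‰ for nitrogen would be satisfactory.

If that works, use the new values where available, flag the rest as corrected, and include the correction uncertainty. If the differences are erratic, rely on the repeats alone and extract fresh collagen from critical samples if bone remains. Either way, claim a dietary change only if it persists in the randomised repeats. Avoid simply detrending the original results, since that would also erase any real change.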